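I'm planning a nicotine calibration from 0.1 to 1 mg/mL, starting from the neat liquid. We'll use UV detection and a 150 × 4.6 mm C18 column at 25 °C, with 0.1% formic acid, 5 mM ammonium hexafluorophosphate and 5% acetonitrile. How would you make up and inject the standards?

Start from the fact that a dilute additive provides nearly all your retention. Methods built that way can react badly to a trace of mismatched solvent, through a mechanism nobody has established.

If you reached for methanol, as many would, even 1 µL of your top standard could give a distorted peak that changes from run to run at 5 mM salt. Since that is under 0.1% of the void volume, you would probably blame the column, or needlessly shorten your calibration range.

Dissolve the nicotine directly in mobile phase, use that for every dilution and for your samples, and begin with 1 µL injections. Preferably raise the aqueous salt to 20 mM too, where 1 µL of methanol is tolerated. If you ever must inject methanol at 5 mM, use 0.5 µL. Before calibrating, overlay six runs of the top standard and confirm that their shapes coincide.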